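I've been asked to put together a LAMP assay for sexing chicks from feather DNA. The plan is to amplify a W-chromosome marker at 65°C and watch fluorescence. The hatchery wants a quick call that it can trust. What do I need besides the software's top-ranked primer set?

I need shorter inner primers too. The default 20-22 nt F1c and B1c stems often lose to trimmed ones on speed or background. That's established for a single gene, using abundant plasmid and guanidine, so feathers need their own comparison. Since each set has its own best length, I'll shorten both stems from the 5′ end, two bases at a time, covering 18 down to 12 nt. I'll run them beside the originals for 90 minutes, with four blanks each, and keep the quickest clean pair that picks up dilute female DNA as often as the originals do.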